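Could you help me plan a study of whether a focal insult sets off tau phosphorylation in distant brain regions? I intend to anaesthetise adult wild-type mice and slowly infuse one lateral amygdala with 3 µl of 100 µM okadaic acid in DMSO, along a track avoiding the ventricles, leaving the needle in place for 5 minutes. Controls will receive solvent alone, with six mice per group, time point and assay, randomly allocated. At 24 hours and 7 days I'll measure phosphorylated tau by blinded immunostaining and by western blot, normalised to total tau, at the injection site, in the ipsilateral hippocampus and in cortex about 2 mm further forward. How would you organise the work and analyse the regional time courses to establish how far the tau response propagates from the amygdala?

Before organising the time courses, consider where the inhibitor goes. Three microlitres is several times the volume of a mouse lateral amygdala, so the infusion will spill into neighbouring tissue and along the needle track, even if that track avoids the ventricles. Okadaic acid also crosses membranes, and the ventral hippocampus is close by.

You are delivering 300 pmol. As a rough estimate, that is 9 µM across a sphere of 2 mm radius, or 0.7 µM across the whole brain, whereas tens to hundreds of nanomolar raise tau phosphorylation in cells. Binding and clearance will lower the free concentration, but a small escaping fraction could suffice. Solvent controls cannot reveal this, and a delayed distant response could simply reflect slower drug arrival.

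You will probably see remote phosphorylation, but this design cannot establish propagation, because direct phosphatase inhibition predicts the same pattern. I'd first pilot a much lower dose in roughly 100 to 200 nl with minimal DMSO. Measure okadaic acid by LC-MS and PP2A activity in each region at about 1, 6 and 24 hours and 7 days, adding contralateral tissue and a weakly connected region at a matched distance. Then run separate staining and blotting cohorts, modelling treatment, region and time with mouse as a random effect. Only tau changes in regions without meaningful drug exposure would support propagation, especially if interrupting the connection prevents them. If you cannot confine the drug, use locally expressed, reporter-verified PP2A inhibition, or report the results as regional responses to okadaic acid.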